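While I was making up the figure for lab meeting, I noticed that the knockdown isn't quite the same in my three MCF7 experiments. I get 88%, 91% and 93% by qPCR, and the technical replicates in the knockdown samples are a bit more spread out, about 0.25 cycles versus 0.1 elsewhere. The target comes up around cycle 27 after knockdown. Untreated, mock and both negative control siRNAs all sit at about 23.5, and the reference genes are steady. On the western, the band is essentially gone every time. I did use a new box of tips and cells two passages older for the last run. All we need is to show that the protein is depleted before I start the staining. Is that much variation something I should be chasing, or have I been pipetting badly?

There's nothing to chase, and your pipetting is fine. Knockdown of 88%, 91% and 93% is very good agreement for independent experiments, spanning less than one qPCR cycle. Technical replicates also tend to spread more when there's less template, so 0.25 cycles at cycle 27 is acceptable, and the 0.1 elsewhere shows you're pipetting consistently. Nothing here implicates the tips or the two extra passages.

For the figure, show the three points with their mean, about 91%, beside the western. The missing band is the evidence you need, so start the staining with the same transfection conditions and timing, and process a negative control siRNA sample alongside.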